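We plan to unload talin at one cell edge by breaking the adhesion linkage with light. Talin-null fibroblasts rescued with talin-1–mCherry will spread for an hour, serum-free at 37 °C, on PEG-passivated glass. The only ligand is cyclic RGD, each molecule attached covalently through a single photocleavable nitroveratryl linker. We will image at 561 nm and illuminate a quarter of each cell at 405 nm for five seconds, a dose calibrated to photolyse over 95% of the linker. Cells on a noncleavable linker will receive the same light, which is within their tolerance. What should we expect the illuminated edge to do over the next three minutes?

Our cut falls outside the cell, so we should first ask whether it really interrupts the force on talin. Talin is stretched between actin moving inward and integrin held still by the substrate. Once the linker breaks, an integrin may keep its RGD, but that peptide no longer resists any pull. With one tether per ligand, each cleavage removes an anchor.

Could something else hold the edge down? Fibroblasts secrete fibronectin, and after long culture we would worry about a matrix that light cannot cut. Here they have had only an hour, without serum, on a surface that resists protein adsorption, so a substantial second anchorage is unlikely.

The uncleaved few percent deserve more thought, since sparse RGD can support attachment. However, we are removing over nineteen in twenty anchors within five seconds from adhesions already under tension. The survivors inherit far more load and should mostly let go before new clusters can form. A very dense coating might allow some regripping, which would slow the movement or leave a few tethers. Meanwhile, the tiny amount of released peptide will diffuse away, so it should hardly compete with adhesions elsewhere.

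We also need to consider whether the light itself could mislead us. Nitroveratryl groups barely absorb at 561 nm, so imaging will not release the ligand early. The 405 nm dose is tolerated, and the noncleavable surface will reveal any direct response or mCherry bleaching. Although mCherry reports where talin sits and cannot measure its tension, that is enough for following the edge and its adhesions.

We therefore expect, with good confidence, that talin will unload almost immediately and the illuminated edge will start retracting within seconds to tens of seconds. Its talin patches should slide inward and fade over the three minutes, while the unlit part of the cell stays attached and the noncleavable controls remain spread. The distance will vary with each cell's contractility, and we can run the experiment as designed.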